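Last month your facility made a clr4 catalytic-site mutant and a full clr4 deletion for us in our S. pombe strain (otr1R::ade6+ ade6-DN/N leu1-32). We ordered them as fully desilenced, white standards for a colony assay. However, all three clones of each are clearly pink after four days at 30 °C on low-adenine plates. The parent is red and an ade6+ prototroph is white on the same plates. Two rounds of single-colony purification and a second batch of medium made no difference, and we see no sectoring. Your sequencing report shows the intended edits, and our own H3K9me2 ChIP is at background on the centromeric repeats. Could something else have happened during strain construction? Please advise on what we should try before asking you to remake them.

The likeliest cause is your ade6-DN/N allele, and I would not remake them. With this reporter, clr4 mutants tend to be pink with ade6-DN/N and nearly white with ade6-m210. Six matching clones with background H3K9me2 indicate that pink is the fully desilenced color in this strain.

1. Use the deletion as your desilenced standard, with the parent and prototroph on each plate.
2. For whiter colonies, try 10, 15 and 20 mg/L adenine and score on day three, before refrigeration. Choose the highest level that keeps the parent red. Alternatively, cross ade6-m210 into your standards and test strains. The allele effect may not hold everywhere, so compare one beside your current deletion first.
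3. For confirmation, spot onto adenine-free medium, where the mutants should outgrow the parent.

If they do not, sequence the reporter in both parent and mutants, as remaking would preserve an inherited defect. Only a whiter, independent clr4 deletion with the same reporter and ade6-DN/N would justify backcrossing or remaking.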